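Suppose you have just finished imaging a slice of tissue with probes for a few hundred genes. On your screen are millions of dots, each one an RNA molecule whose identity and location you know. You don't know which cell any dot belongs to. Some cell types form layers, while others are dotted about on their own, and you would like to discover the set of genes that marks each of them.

You can lay a grid over the dots, count each gene in each square, and use independent component analysis, or ICA. How big should the squares be? Most of you will say one cell wide. But such a square usually catches a scrap of a cell, with perhaps one of its markers and none of the others. That is probably why ICA on tiny squares starts giving you components made of one gene. Remember that ICA is built to unmix. At around 40 µm, with cells sharing squares, it can still pull out a solitary cell type with a whole set of markers.

That number hasn't been tested widely, so here is what you do for every new tissue or panel. Make six grids, at 10, 20, 30, 40, 60 and 90 µm. Throw out squares with under five transcripts. Normalize using sctransform, hold on to every gene, and ask FastICA for about 100 components, because asking for too few leaves signals stuck together. Flip any component whose most extreme weight is negative, and keep the ones with kurtosis greater than 3. Please don't pick the grid with the highest kurtosis, as that just rewards tiny squares.

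Now write this down, because it determines your width. In each component, take every gene's loading, subtract the mean loading, and divide by the standard deviation. An absolute value of 3 or more makes that gene a contributor. What fraction of components have only one? What fraction have three at most? Draw both against width. As squares shrink, look for the point where the curves jump. Stay safely above that size, without going so coarse that your layers disappear.

Finally, name components from their contributors and maps, and make sure your scattered types show several markers that belong together. Merge repeats, and drop artifacts, uninterpretable components and those occupying a handful of squares. You may then cluster, but clusters can be neighborhoods, so read cell types from component weights. To study individual cells, you still have to segment.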